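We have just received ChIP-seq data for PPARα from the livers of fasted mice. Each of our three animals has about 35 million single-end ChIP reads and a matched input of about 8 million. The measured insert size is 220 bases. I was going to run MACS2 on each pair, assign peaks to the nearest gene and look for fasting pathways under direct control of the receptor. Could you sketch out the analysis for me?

Your inputs have less than a quarter of the depth of your ChIPs. MACS2 will draw its local background from them, and wherever they underestimate the ChIP baseline, noise can pass as binding. Supplying an input could thus lengthen your gene list severalfold. Support for this effect is still slim, so test it in your animals.

1. Call each sample with and without `-c`, always using `-g mm --nomodel --extsize 220 -q 0.05`. Filter out blacklisted regions.
2. Tabulate counts and overlaps, then repeat at `-q 0.01`. A steep drop points to marginal calls.
3. Separate the shared peaks from those unique to either run, so that strong sites cannot mask weak ones. For each set, measure summit coverage against the ChIP flanks and DR1 motif frequency against matched random regions.
4. If the input mainly contributes flat peaks lacking motif enrichment, use the no-control calls after deleting sites with matching input pileups. Keep the input if it mainly clears artifacts or reveals credible sites.

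Apply one choice to all three mice, verify targets such as *Acox1*, and report all counts before starting the pathway analysis.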